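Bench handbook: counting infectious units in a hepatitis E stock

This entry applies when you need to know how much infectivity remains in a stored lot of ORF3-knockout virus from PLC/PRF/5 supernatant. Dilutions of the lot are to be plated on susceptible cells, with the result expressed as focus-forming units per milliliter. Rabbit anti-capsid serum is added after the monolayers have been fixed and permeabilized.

1. Use the clarified supernatant as it is. Knockout virus from these cells carries a quasi-envelope, which must be removed with deoxycholate when antibodies have to reach intact particles, as in a neutralization assay. Here the serum meets newly made capsid protein inside permeabilized cells, so the membrane around the inoculum has no bearing on staining.

2. Prepare a tenfold dilution series in culture medium, changing tips between tubes. A broad series ensures that some wells contain separate, countable foci, and fresh tips prevent carryover from inflating the titer.

3. Inoculate replicate monolayers with a recorded volume of each dilution, and give several wells medium alone. You need the volume for the calculation and the uninfected wells to judge background staining.

4. Incubate for the laboratory's standard period. Infected cells need time to accumulate capsid protein, and a constant interval keeps different lots comparable.

5. Wash, fix and permeabilize the cells, then apply blocking buffer. Fixation holds the antigen in place, permeabilization lets antibodies reach it, and blocking reduces nonspecific binding.

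6. Add the rabbit serum at its usual staining dilution. Wash, add fluorescent anti-rabbit antibody, and wash again. Removing unbound antibody makes infected cells stand out from their neighbors.

7. Count wells in which the foci are clearly separated, scoring each cluster once. Crowded wells underestimate infectivity because adjacent foci merge.

8. Multiply the mean count by the reciprocal of the dilution and divide by the inoculum volume in milliliters. This converts the well count to the concentration in the original tube. Enter that value in the freezer inventory as the titer of the untreated lot.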